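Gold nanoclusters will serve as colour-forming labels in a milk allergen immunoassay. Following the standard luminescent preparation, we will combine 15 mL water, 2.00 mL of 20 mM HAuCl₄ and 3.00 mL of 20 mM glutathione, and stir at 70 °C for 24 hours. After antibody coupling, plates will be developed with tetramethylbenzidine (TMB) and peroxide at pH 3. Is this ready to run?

The preparation was developed to give light, and you are asking it for catalysis. A borrowed recipe carries settings chosen for its original purpose, and these can limit another property while yielding a normal-looking product.

Here the inherited setting is the mixture's own pH, about 2. Glutathione-capped gold grown at pH 10 oxidizes TMB roughly 30 times faster, despite similar size and ligand content, for reasons still unproven. As drafted, your labels will be needlessly weak, and traces of allergen could go undetected. The finished assay may gain less than the free clusters, but amend the synthesis:

1. Reduce the water to 14.72 mL, and add the gold and glutathione as planned.
2. Before heating, add 280 µL of 1 M NaOH and confirm a pH near 10.
3. Heat as drafted, then exchange into buffer on 10 kDa filters.
4. Keep plate development at pH 3, since activity falls at neutrality.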